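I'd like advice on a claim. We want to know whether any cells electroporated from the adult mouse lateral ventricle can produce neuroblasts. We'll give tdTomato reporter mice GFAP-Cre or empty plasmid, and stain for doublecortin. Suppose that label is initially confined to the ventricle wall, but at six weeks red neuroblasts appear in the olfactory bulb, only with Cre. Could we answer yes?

A leaky reporter is the usual objection, and your empty-plasmid animals would dispose of it.

Your method does cover the tissue unevenly, which misleads whenever the marked cells are made to speak for the rest. Small tracer injections in young cortex, for example, skip the earliest-born neurons and distort the apparent birth order. Yours will mostly mark the ependymal layer and miss the neurosphere-forming lineage, probably owing to the route. Labelling that lineage takes tamoxifen-induced GFAP-CreERT2.

However, you ask only whether any electroporated cells produce neuroblasts, and no number of missed cells can undo a positive answer. Keep the design, and if those neuroblasts appear, report that the electroporated population gives rise to them.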